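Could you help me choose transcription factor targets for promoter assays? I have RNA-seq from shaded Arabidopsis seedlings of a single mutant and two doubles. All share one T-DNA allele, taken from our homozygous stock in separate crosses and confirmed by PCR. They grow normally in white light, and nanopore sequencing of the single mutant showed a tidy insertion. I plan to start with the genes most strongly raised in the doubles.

Before ranking targets, get long reads from both doubles. Separate crosses can fix different structures beside one insertion, hidden from PCR and in white light, so the single mutant cannot vouch for them. Duplicated neighbours could top your list through dosage alone.

Assemble each locus separately and plot depth, divided by the genome-wide median, for several hundred kilobases either side. Values near 1.5 or 2 suggest a heterozygous or homozygous duplication. Map your raised genes onto that plot. If a line carries a variant, confirm its candidates using an independent allele of the shared gene before cloning promoters.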